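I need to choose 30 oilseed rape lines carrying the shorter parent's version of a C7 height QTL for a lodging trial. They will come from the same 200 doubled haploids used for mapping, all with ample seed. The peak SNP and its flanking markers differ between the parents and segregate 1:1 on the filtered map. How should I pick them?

Seed supply often limits such trials, but you have plenty of every line. You are, though, relying on a tidy marker in a genome with paired subgenomes. Such a marker can lie in a segment that one parent has lost, with the probe probably reading the homoeologue instead. That misleads anyone who expects to amplify a C allele from each parent.

Your question is only which parent supplied the region, within the population where it was mapped. The call tracks that whether it reflects a base change or a replacement, so you would choose the same lines either way.

Use the existing genotypes. Keep lines matching the shorter parent at the peak and both flanks, and draw 30 at random.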